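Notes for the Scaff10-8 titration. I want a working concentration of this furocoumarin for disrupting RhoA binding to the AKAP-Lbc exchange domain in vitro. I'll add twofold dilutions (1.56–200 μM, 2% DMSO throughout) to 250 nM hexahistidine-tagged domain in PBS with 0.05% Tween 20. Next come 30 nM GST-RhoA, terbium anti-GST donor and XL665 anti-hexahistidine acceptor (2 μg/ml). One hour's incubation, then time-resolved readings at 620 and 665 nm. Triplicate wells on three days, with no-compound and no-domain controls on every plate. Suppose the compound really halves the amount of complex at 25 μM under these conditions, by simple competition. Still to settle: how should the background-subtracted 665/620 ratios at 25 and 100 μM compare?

For simple competition with the compound in large excess over both proteins, the fraction of complex remaining is approximately 1/(1 + C/IC50). An IC50 of 25 μM gives 0.50 at 25 μM and 0.20 at 100 μM. The question is whether the ratio reports those fractions faithfully.

One possibility is that Scaff10-8 disturbs tag recognition or the antibodies, lowering the signal independently of the complex. The no-domain control would not reveal this. However, noticeably distorting the comparison would require a loss of tens of percent, and nothing about this compound suggests specific binding to either tag or antibody. Tween also discourages nonspecific inhibition by aggregates. A doubly tagged GST-hexahistidine protein would test the point, but there is no reason to build such an effect into the prediction.

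A furocoumarin can also absorb the ultraviolet light used to excite terbium, and may fluoresce. At 100 μM in a shallow well, the excitation loss might be roughly a few tens of percent. Both emissions originate from the same donor excitation, however, so they fall together and the loss largely cancels in the ratio. The compound's nanosecond fluorescence has decayed before the delayed reading begins, and it should absorb negligibly at 620 or 665 nm.

Finally, 250 nM domain considerably exceeds the acceptor antibody, which is roughly 10 nM. Only a small share of complexes will carry an acceptor, reducing the assay window. Because total tagged domain is constant, that share stays essentially the same throughout the titration, and the signal remains approximately proportional to complex.

The background-subtracted ratio should therefore be about 50% of the no-compound value at 25 μM and about 20% at 100 μM, provided the compound stays dissolved. The 100 μM reading should be about 0.4 times the 25 μM reading, a 2.5-fold difference, making 100 μM a reasonable working concentration for roughly 80% disruption.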